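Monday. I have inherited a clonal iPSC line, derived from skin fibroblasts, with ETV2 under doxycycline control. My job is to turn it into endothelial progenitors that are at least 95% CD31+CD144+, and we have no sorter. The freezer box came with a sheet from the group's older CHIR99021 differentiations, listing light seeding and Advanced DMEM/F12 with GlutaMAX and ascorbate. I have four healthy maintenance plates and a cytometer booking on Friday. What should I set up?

I could simply add doxycycline to the old recipe, but that recipe was meant for cells passing through chemically induced mesoderm. Here ETV2 does the work alone, and the medium matters enormously. Advanced DMEM/F12 sounds basal, yet it contains insulin, which lowers purity. I might get only a third of the cells converted. Staying in mTeSR would be better, though still short of my target. Since mTeSR also contains insulin, that cannot be the whole explanation.

So I need plain DMEM/F12, with no ITS, standard B-27, serum or growth factors. Cell numbers fall in it, so the light seeding has to go too.

Today I will plate single cells on Matrigel in mTeSR with 10 µM Y-27632. My main condition is 2 million per well of a six-well plate, with 1 and 3 million alongside because this clone is new to me.

On Tuesday, after 24 hours, I will check for near confluence, rinse off the mTeSR and add plain DMEM/F12 with 1 µg/mL doxycycline. I will replace it with the same medium on Wednesday and Thursday.

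Friday makes 72 hours. I want to see cobblestones everywhere, as colony-like clumps would suggest unconverted cells. I will harvest with Accutase, count viable cells and stain for both markers, expecting over 95%. If it is low, I will check the bottle's formulation and Tuesday's confluence first.

My yield will be viable cells harvested × double-positive fraction ÷ cells seeded, and I should plan on less than one. If we need more, I can replate on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2 for two days, then measure again.

The evidence covers few lines, so I will complete three independent runs before setting acceptance limits. I also won't call these cells mature on the strength of two markers.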